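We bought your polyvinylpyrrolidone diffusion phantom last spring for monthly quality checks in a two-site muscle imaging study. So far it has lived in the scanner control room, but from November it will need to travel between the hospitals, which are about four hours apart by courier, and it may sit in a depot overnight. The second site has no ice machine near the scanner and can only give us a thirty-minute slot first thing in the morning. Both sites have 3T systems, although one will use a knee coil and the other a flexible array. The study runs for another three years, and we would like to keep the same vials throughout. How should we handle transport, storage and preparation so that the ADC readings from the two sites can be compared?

I'd scan at room temperature at both sites and correct ADC to a common temperature, since thirty minutes is too short to prepare an ice bath. ADC changes by roughly 2 to 3% per degree, so temperature matters most.

- Ship it upright in a padded, insulated case with a temperature logger. Freezing can crack vials, so use room-temperature phase-change packs or a heated service in winter.
- Deliver it at least a day early and leave it unpacked in the scanner room. Store it sealed and away from sunlight.
- Measure the phantom's temperature before and after scanning, ideally within 0.2 °C. Use the calibration for each concentration, and ask us if your documentation lacks it.
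- Match b-values, diffusion timing, TE, voxel size and analysis. Use a cradle at isocentre, and check that it fits the knee coil. Different coils are fine with adequate SNR.
- Take several baseline scans before November, then check monthly for leaks, growing bubbles or cloudiness. Confirm with us that your vials' stated stability covers the remaining three years.

If you need a 0 °C reference, ice the phantom elsewhere the evening before, refrigerate it, and bring it over in a cool box, checking its temperature before scanning.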